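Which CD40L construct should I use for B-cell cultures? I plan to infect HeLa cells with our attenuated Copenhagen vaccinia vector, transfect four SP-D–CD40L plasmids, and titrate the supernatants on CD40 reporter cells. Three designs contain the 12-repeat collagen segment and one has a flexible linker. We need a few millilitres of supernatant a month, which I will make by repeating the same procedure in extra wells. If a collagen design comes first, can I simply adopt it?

Your monthly supply will come from the same infection and transfection procedure as your screen, so the ranking measures exactly what you need. Trouble arises when the product is a recombinant virus. Expressed from the Copenhagen genome in HeLa cells, SP-D–CD40L designs with the 12-repeat collagen segment yield less protein and lose to a collagen-free linker design, despite winning the plasmid screen. Your gene will stay on its plasmid. Compare the dilution curves, take the construct with the most active supernatant, and make your batches under those same conditions.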